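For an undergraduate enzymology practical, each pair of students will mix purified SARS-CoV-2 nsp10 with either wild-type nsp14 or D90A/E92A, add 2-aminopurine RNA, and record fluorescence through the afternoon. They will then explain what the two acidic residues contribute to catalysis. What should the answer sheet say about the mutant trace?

Each trace sums blank drift, contaminating RNase and nsp10-dependent cleavage. That last term cannot be presumed zero: one D90A/E92A preparation, at least, slowly brightens this reporter with nsp10, although other laboratories' FRET assays and gels detect nothing.

Ordinary RNase works unpartnered, so assay the separately purified subunits singly and combined, well past wild type's plateau. Using blank-corrected slopes:

Partner-dependent rate = mixture − mutant alone − nsp10 alone.

Wild-type carryover also enters this remainder, so recheck a positive value using fresh protein from equipment untouched by wild type. Write the answer sheet from that rehearsal.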